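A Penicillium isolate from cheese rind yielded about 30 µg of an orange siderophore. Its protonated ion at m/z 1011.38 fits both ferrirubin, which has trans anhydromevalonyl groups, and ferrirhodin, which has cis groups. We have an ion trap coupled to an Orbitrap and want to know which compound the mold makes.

Remove the iron before fragmenting anything. Because the isomers weigh the same, their spectra can differ only if they break differently. The iron complexes break alike, whereas the protonated free ligands follow separate pathways.

Heat an aqueous portion with excess 8-hydroxyquinoline (60 °C, 30 minutes), extract five times with chloroform, and desalt the water layer on C18. Three hydrogens replace the iron, so the precursor becomes 1011.38 − 52.91 = 958.47. Fragment it near 35% normalized collision energy.

The trans ligand expels an internal hydroxyornithine while keeping every acyl group. Subtracting 130.074 predicts a strong peak at 828.399 in a rich spectrum. The cis ligand mainly sheds acyl groups, so repeatedly subtracting 112.052 predicts a sparse ladder at 846.42, 734.37 and 622.32.

One acyl group plus water totals 130.063, so cis can also give a weak 828.410. It follows that you must judge this peak by its strength and accurate mass, ideally at a resolving power near 100,000.

These pathways are empirical and rest on few compounds. Vary the energy, and check intermediate patterns against standards.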